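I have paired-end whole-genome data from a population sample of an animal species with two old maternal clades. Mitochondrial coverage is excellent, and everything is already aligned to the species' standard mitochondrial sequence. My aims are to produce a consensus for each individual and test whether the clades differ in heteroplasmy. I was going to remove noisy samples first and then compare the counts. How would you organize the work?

Hold off on removing samples, and first realign each individual to a reference from its own clade. On a single reference, the more distant clade can show substantially more apparent heteroplasmy, despite excellent coverage and stringent filters. You could end up discarding good samples or publishing a false difference.

Start by building a coding-region tree from your current alignments and assigning everyone to a clade. Find a complete mitochondrial sequence close to the root of each. Pass over candidates with gaps, nonsense variants, many private mutations or clusters of reversions.

Next, align every individual to each reference in separate, identically configured runs. Keep deduplicated, properly paired primary alignments with mapping quality above 30. Require base quality of at least 20 and depth of at least five, and call a site mixed when its minor allele fraction reaches 0.15.

Tabulate mixed and missing coding positions for every run. Within each clade, compare the references with a rank test, such as the Wilcoxon signed-rank test. If each clade fares worse on the other's sequence, that is evidence of reference bias. From here on, use only the matched alignments, including for your comparison between clades.

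Now you can filter. For each count, calculate Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles, and exclude individuals above either limit. Pool the clades if their distributions agree, and otherwise calculate separate limits. Because heteroplasmy is your outcome, present the comparison both before and after exclusion.

If a gap closes on remapping, it was probably technical, but you have not proved equality. Remaining calls could come from contamination or nuclear copies. Support for this approach is limited and the calls lack independent validation. The bias may also be smaller with shallow clades or a reference that includes nuclear sequence, so rely on your reciprocal runs to measure it.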